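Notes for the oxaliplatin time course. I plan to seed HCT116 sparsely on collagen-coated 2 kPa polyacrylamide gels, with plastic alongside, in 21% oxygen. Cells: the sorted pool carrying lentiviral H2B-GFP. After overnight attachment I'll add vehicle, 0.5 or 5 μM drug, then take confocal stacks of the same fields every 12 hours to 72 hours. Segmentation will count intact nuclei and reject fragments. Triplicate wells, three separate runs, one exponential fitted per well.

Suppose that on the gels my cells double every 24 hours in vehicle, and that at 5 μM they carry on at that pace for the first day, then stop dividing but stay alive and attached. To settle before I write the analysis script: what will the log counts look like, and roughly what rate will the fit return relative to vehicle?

Vehicle will give a straight line, and 5 μM will follow that line for 24 hours and then go flat. A straight-line fit to the log counts, with a free intercept, will return about 29% of the vehicle rate.

In log2 units relative to the first image, vehicle runs 0, 0.5, 1, 1.5, 2, 2.5 and 3, which is one doubling per day, or 0.029 per hour as an exponential rate constant. Treated wells run 0, 0.5, 1, 1, 1, 1 and 1. The arrested cells stay attached with intact nuclei, so they remain in the count. Least squares through those seven points gives 2/7 of a doubling per day, or about 0.008 per hour, for an apparent doubling time of 84 hours. Using only the endpoints would give one third of the vehicle rate.

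Could the H2B-GFP or the transduction have altered growth? Any change in baseline pace is already included in the 24-hour doubling time, and vehicle and drug wells come from the same pool. To change the comparison, the label would have to alter the drug response itself, and I have little reason to expect that from a usually well-tolerated tag in a pool with many integration sites. The prediction stands.

The fitted rate is an average over two phases, full speed and then zero, so the cells never actually grow with an 84-hour doubling time. The residuals will form an arch, negative at both ends and most positive at 24 hours, and this will recur across wells and runs.

The script will keep the single exponential as an overall summary, plot the log counts, and also report slopes for 0–24 and 24–72 hours. At 5 μM, those should be about 100% and 0% of vehicle.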